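Can an accurate measurement still leave things out?

R-loops, where RNA pairs with one strand of a DNA duplex, are often counted as the gel signal that RNase H removes. Some resist digestion, probably because the displaced strand folds very stably, and so they drop out of the count.

Detergent gels of protein aggregates have a different blind spot. They retain only detergent-resistant assemblies and resolve small ones badly, so unlike samples can appear identical. The chemistry differs, but each method reports only forms with a particular property.

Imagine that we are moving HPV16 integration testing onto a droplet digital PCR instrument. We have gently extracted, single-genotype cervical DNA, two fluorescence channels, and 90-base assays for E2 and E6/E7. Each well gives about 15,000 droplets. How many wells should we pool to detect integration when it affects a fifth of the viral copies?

Pooling narrows the error bars on whatever the assay can recognise. Here, the required property is damage within 90 bases of E2. A genome broken in L1 lights its droplet just as an intact circle does, escaping the tally like a resistant R-loop or a fragile assembly. We would get a confident, falsely episomal answer.

Ratios reveal only breaks that interrupt an amplicon. In ordinary qPCR, the remedy is to cover E1 through L1 with five 1–2 kb tiles and call integration when any drops against E6/E7. Don't assume that such long products work in droplets. Test them on intact DNA and on specimens with mapped breaks, where only the affected tiles should fall. If they amplify poorly, use tiled qPCR. If they work, pool enough wells to separate a lowest ratio of 0.8 from the intact controls.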